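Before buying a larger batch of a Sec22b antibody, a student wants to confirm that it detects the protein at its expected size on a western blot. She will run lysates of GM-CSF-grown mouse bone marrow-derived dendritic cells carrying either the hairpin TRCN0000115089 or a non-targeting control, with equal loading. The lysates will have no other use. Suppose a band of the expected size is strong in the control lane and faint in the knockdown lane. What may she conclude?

**1. When does this hairpin make a result hard to interpret?**

Trouble arises when a defect in cross-presentation or phagosome maturation is blamed on failed delivery from the endoplasmic reticulum. In these mouse cells, the hairpin also removes almost all peripheral staining for IRAP and syntaxin 6, which mark storage endosomes. Because IRAP loss alone hastens maturation and impairs cross-presentation, such a claim calls for measuring both markers against residual Sec22b in each cell, and for separate evidence about the route.

**2. Does that concern apply to her blot?**

It does not. Her lysates serve only to identify a band, and she makes no claim about trafficking. The reading depends on the knockdown cells containing less Sec22b protein, which holds whatever becomes of their endosomes. Staining for those markers would not change her answer.

**3. How should she proceed?**

She should confirm even loading and transfer, and compare the band with the size ladder. A correctly sized band that fades on knockdown supports detection of Sec22b, so she can accept the antibody for blotting and place the order.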